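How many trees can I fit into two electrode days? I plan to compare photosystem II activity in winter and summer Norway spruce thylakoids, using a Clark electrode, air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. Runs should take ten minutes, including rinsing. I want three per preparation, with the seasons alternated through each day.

Best answer: Instrument drift is the usual scheduling worry, and alternating seasons takes care of it.

Before counting trees, notice that you're replicating a net signal. When a competing process removes what you measure, and does so unequally between groups, more replicates only make a biased difference more precise.

Scots pine thylakoids consume oxygen in the light despite these acceptors, truncating summer traces and reversing early-spring ones. Spruce also shows uptake, so I suspect you would overstate the winter loss. The remedy is established only for pine, though, and spruce thylakoids can stick to the electrode membrane.

Reserve your first morning for paired aliquots from both seasons. Run one in air. For the other, bubble nitrogen to zero, add the sample in darkness, and bubble back to zero, about 8–10 seconds. Stop the gas, seal without bubbles and promptly illuminate for a minute. If the air traces are lower or reversed, purge every run and use early slopes. If sticking spoils the traces, seek membrane-inlet mass spectrometry. Otherwise, time the full cycle and divide the remaining hours by six runs per tree.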